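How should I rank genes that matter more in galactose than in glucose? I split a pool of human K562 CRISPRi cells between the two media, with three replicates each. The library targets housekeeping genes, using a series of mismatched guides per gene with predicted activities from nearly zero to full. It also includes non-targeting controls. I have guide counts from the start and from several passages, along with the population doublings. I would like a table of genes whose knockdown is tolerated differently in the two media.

**Best answer:** Give each gene two scores, the area between its fitness curves and the gap between them at zero predicted activity, and keep hits from either.

Area handles gradual responses well. However, if cells barely tolerate any loss of a gene in glucose, most of its guides already hit bottom there. Galactose can only make things visibly worse for the weakest guides, and averaging over all activities buries that signal.

1. Choose passages with equal doublings. Calculate each guide's log2 fold change relative to the non-targeting controls, and scale predicted activity s from 0 to 1.
2. For each gene and medium, fit f(s) = B/(1 + exp(−H(s − M))), with plateau B, steepness H and midpoint M. Permit negative M and leave f(0) free, since guides predicted to be inactive may still repress. Retain flat, heavily depleted curves.
3. Define d(s) = f_galactose(s) − f_glucose(s). Its mean across s is the area score.
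4. Calculate d(0) for every gene, however small its area. If a gene lacks guides near zero, use the lowest activity covered in both media. Negative scores mean greater cost in galactose.
5. Get 95% intervals from a paired bootstrap that includes replicate variation. Either interval excluding zero makes a candidate. To control false discoveries, adjust both sets of tests together.
6. Tabulate the union, with direction and detecting score.

Plot each measure in galactose against glucose. If the whole cloud leaves the diagonal, judge genes against its trend, bearing in mind that this can remove real shared effects.

One mispredicted guide can shift d(0), so look for several agreeing weak guides with counts above the detection limit. Retest key genes with weak, strong and control guides. The weak guide should distinguish the media, while the strong one hurts in both. If even the weakest guides bottom out in both media, try an earlier passage or mark the gene unresolved.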